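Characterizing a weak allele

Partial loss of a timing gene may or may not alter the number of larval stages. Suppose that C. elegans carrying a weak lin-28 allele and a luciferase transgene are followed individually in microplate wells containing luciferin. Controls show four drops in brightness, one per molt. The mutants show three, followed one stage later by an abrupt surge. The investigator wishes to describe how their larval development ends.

A surge that stands in for a drop can signal failure to shed the pharyngeal cuticle. Scoring it as fatal vulval rupture risks blaming the wrong organ and losing a molt from the count. Since the trace alone is not proof, collect the recorded animals from their wells and view head and vulva by differential interference contrast. Plate-reared substitutes may lack the defect, which can be confined to liquid culture. Old cuticle anchored through the mouth plug, sometimes dragging out the pharynx, establishes a defective fourth molt. Report three molts completed and four attempted.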